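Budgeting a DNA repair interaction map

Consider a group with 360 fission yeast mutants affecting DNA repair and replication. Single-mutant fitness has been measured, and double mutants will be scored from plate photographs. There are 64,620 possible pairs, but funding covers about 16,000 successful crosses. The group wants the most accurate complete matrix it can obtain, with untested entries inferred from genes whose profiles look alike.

An even random spread seems natural, yet it leaves profiles with little in common. Shared partners decline with the square of coverage, here to about 360 × 0.25², or 22. Neighbors picked on so little evidence may be chance matches. At 50% coverage or less, therefore, prefer complete profiles for a random reference panel. From 60% upward, scatter.

A panel of m genes crossed with all other genes costs m(360 − m) + m(m − 1)/2 pairs. Holding back 1,000 random non-panel pairs for testing allows 44 members, costing 14,850 crosses. The same funding has doubled the overlap.

Order neighbors by Euclidean distance, corrected for overlap size. Describe each pair by 35 measured scores: five linking each gene to the other's closest neighbors, and 25 linking the two neighborhoods. Train a linear regression on these, and correlate its predictions with the test scores, which must stay out of all earlier calculations. Genes resembling no panel member may fare poorly.

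Evidence for this design is mixed. Before committing, estimate its benefit by repeatedly reducing a similar dense map to quarter coverage under each layout.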